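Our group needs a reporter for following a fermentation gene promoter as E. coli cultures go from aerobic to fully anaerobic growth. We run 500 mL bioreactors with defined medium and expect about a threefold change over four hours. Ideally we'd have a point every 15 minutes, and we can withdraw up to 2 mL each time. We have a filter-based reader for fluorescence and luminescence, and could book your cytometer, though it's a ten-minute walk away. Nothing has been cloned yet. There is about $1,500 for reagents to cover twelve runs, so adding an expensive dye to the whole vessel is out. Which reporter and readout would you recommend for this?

I'd use superfolder GFP on a low-copy plasmid and let it mature in air after sampling. It is made anaerobically and is much brighter than oxygen-independent FbFPs, which could lose a threefold change in background.

Collect 0.5 mL onto ice with chloramphenicol (100 µg/mL final, so choose another resistance marker). Wash into PBS with chloramphenicol, shake all samples together at 37 °C for one to two hours, and read OD and fluorescence with 485/520 nm filters. This fits your budget easily.

Confirm once that anaerobic samples reach a plateau, and run promoterless and constitutive controls. Because GFP is stable, calculate activity from its accumulation rate per OD.

Book the cytometer only if you suspect subpopulations, and use RT-qPCR on selected samples if you need to catch a rapid shutoff.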